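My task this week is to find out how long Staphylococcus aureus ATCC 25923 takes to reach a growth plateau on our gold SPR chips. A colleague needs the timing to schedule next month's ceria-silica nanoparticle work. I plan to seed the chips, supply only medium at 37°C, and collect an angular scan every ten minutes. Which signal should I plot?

Most people would plot resonance angle against time, and that suits this job. I would need minimum reflectivity if I were comparing ceria-silica coatings soon after injection, since the angle then drops for about eight hours with all of them. But my run contains no particles. The angle simply rises and levels off as mass builds up on the sensor. I will fit each dip, subtract the starting angle, and give my colleague the time at which that curve flattens and stays flat.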